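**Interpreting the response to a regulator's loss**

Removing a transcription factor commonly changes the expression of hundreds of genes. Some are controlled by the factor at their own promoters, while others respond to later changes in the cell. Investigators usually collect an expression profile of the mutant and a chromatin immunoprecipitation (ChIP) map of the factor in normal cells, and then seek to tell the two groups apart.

Peak overlap alone can undercount direct targets. Undetected sites reach about one in three for one yeast factor, often near transcription starts, while for certain mammalian factors they lie chiefly in closed chromatin. Few factors are well characterized, so measure recovery of known targets. Consult additional high-quality ChIP data, which may supply many missing sites, remembering that even two negatives leave occupancy open. Then search all promoters for motifs. Retain responsive genes with proximal motifs as candidate direct targets until assayed free of crosslinking and antibodies, as in UV damage footprinting.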